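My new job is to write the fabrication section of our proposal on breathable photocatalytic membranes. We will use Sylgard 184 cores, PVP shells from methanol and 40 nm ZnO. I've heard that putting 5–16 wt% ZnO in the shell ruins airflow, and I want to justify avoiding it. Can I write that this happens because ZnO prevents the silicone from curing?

No, that overstates it. I can say outright that shell-loaded fibers look normal, then lose much of their ZnO and nearly all their airflow through curing, UV and washing. I can call constricted pores the likely reason. Impaired curing, though, is just one candidate behind that, alongside cured fibers adhering under ZnO and UV. The outcome alone justifies our choice, so I'll write: "Shell loading yields nearly airtight films. We will therefore cure and wash particle-free fibers before attaching ZnO under UV, which retains more particles and usually maintains airflow."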